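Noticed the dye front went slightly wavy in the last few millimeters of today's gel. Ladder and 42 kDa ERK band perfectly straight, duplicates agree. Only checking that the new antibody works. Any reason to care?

No. With a straight ladder, a straight ERK band and matching duplicates, the gel is fine for checking your antibody. Slight waviness at the very bottom usually reflects minor unevenness in salt, heating or the gel edge, well below where ERK runs. There's no need to repeat it.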